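Acceptance rules drawn from typical successes tend to reject unconventional ones. Drug modellers who keep only receptor models reproducing a ligand's crystal pose can lose their best screening model, possibly because a pocket formed around an odd pose accommodates other compounds better.

Likewise, decontamination testers who require prion protein to shrink after digestion can miss material on steel, where it may persist at full size, possibly because the metal protects its cleavage sites. Neither group examines what its rule throws out.

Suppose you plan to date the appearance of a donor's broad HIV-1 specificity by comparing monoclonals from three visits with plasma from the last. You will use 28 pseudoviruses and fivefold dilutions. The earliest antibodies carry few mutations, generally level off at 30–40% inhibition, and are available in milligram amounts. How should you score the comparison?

Scoring means defining a positive, and a definition borrowed from strong performers will miss modest ones. The customary IC50 would act like the required pose or band shift, excluding the early antibodies' partial curves. You could date the specificity too late.

Antibodies that never reach 50% can still share the plasma's specificity. We recommend fitting free plateaus and using absolute IC20, the concentration giving 20% inhibition, for every visit and virus. Include an irrelevant antibody, which should yield no IC20, and weak neutralizers, which should stay narrow. Let control scatter alone justify raising the threshold. Then test each antibody for overlap with plasma-sensitive strains and a negative rank correlation with plasma ID50, reporting maximum inhibition alongside.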